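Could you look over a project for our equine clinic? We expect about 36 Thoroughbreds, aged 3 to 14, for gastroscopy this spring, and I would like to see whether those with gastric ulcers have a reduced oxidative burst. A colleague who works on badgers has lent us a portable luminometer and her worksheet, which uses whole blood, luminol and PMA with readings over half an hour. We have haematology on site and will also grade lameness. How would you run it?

Change the recording time to at least 90 minutes before you use that worksheet. Badger blood peaks at roughly 10–15 minutes, but under the conditions below you should expect your horses to peak near 55. At half an hour their signal will still be building. You would underestimate the maximum and total output, and an ulcer group that was merely slower could appear suppressed.

1. Take heparinized blood before sedation, obtain a neutrophil count from that draw and begin the assay within 30 minutes.
2. Add 10 µl of blood to 90 µl of 10⁻⁴ M luminol, followed by 10 µl of 10⁻⁵ M PMA. The final PMA concentration is about 0.9 µM. Prepare a matching control with buffer substituted for PMA.
3. Incubate at 37.5 °C away from light, measuring every 5 minutes for the full 90 minutes or more.
4. Treat your first few patients as a pilot. The 50–60 minute estimate is thinly supported and may partly reflect assay conditions, so make sure each trace comes back down. Keep reading if the highest value is one of the last, and repeat the pilot if you alter the dose or temperature.
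5. Divide all readings by the patient's neutrophil count so that cell number does not pass for cell activity.
6. Commit beforehand to a mixed model of the corrected curves, with ulcer status, time and their interaction, a random horse intercept and autoregressive errors. Use AIC or BIC to assess age, as output per cell seems to increase in older horses.
7. Give peak height and area under the curve as secondary, largely overlapping descriptions.

Tabulate lameness against ulcer status too. If they mostly occur in the same horses, you will struggle to attribute a difference to either. A low response should not yet be treated as proof of stress.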